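Can repeats agree and still mislead? Simulations of a ring-shaped peptide can settle again and again on one wrong shape, because every run faces the same barrier to rearranging its backbone. The modeller blames the solvent model, when hotter sampling could have freed the molecule. Repeating a protocol leaves its own influence untested.

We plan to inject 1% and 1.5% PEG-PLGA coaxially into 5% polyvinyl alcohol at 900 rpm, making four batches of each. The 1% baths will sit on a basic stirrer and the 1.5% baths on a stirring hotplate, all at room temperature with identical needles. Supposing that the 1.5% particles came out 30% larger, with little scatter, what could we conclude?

Each quartet shares a machine, as the simulations share a barrier, so its agreement says nothing about that machine's contribution. Crediting the polymer would be as premature as blaming the solvent. More polymer does tend to enlarge particles, but the hardware could have inflated or reduced the gap.

Stirrer models at equal rpm can alone shift mean diameter by about a third, probably through unequal agitation. Arguing that diameter goes as 1/rpm, and that no display could be so wrong, does not exclude this. We could only report the sizes and state that both factors changed. To separate them, repeat at least one concentration on the other stirrer, keeping vessel, bar and needle fixed, and compare concentrations there.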